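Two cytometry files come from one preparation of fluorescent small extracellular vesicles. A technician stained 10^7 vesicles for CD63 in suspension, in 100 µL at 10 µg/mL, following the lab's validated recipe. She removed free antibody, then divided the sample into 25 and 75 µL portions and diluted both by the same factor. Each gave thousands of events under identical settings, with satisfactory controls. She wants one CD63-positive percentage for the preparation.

The usual estimate, positive events divided by all vesicle events, falls short when labeling is incomplete. If a fraction f carries CD63 and a fraction d of those becomes detectable, the measured fraction is f × d. Incubating the same vesicle number in less volume can reduce d severalfold despite apparently saturating antibody. Here, both portions were separated after one shared incubation, so they have the same f and d. Their volumes affect only how many events are available. She should pool the counts as usual, calculating 100 × (positives in both files) / (vesicle events in both files).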